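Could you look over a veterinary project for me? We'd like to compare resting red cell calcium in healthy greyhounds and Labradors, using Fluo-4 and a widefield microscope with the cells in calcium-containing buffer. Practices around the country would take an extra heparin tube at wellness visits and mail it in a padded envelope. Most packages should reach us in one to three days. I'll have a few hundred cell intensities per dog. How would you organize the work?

I would start with chilled citrate-phosphate-dextrose-adenine (CPDA) tubes. In healthy human blood, the resting Fluo-4 signal climbs within three days in room-temperature heparin or EDTA. That knowledge comes from simulated transport, and labs don't all get the same result, so treat it as something to check for in dogs. If it occurs, unequal mailing times could look like a breed difference.

1. Before recruiting, collect heparin and CPDA blood from several local dogs of each breed. Hold each tube type at both 4°C and 22°C for your longest expected delay, shaking occasionally.
2. On measurement day, take fresh heparin blood from those same dogs. Load, equilibrate and image everything identically in one session, and measure hemolysis.
3. Follow the signal over time after CPDA cells enter calcium-containing buffer, since human cells often show a temporary calcium overload. If yours overshoot, try a fixed reading time on the plateau. That is a sensible first attempt, though an unproven one.
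4. Accept a condition only if hemolysis is close to fresh levels and the departure from the fresh signal, including its spread, is small against the breed difference you care about.
5. If cold CPDA passes, have practices fill the tubes to their stated volume and send whole blood at 4 ± 1°C. Image on arrival, no later than 72 hours after the draw.

As for why the signal rises, the cause is unsettled even in humans. Warm cells use glucose faster, and ATP declines in storage, which might let calcium build up. Alternatively, swollen cells might take up or retain dye differently. Your pilot won't separate these explanations, and neither changes the plan, since you are choosing whichever handling reproduces the fresh reading.

Use cold CPDA unless it fails, in which case take another condition that passed. If none did, shorten the journey or have the dogs sampled at your hospital.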